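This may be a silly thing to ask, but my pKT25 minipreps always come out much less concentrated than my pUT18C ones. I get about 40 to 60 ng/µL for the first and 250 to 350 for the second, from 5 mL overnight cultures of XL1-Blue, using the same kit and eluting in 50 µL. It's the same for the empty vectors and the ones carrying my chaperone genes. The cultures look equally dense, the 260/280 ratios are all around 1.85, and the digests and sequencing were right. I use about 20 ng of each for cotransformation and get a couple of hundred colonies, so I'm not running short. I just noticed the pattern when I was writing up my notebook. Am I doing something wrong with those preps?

No, that's just what those plasmids should do. pKT25 has a low-copy p15A origin, while pUT18C has a high-copy pUC-type origin, so equally dense cultures give very different yields. Seeing the same gap with the empty vectors, along with good purity and correct sequences, tells you that your preps and inserts are fine.

One pKT25 prep gives you enough for at least a hundred cotransformations, so there's no need to change anything. If you ever want more for cloning, use 10 mL of culture with double the resuspension, lysis and neutralization buffers, load it all onto one column, and elute in 30 µL of buffer warmed to about 60°C.

Just put the usual yields in your notebook so the next person knows what to expect.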